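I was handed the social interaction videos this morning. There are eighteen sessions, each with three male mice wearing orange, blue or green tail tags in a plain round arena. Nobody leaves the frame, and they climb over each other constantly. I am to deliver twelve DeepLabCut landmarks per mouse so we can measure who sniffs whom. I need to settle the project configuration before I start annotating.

I'll make this a single-animal project with 36 parts named by tag, from `orange_nose` to `green_tailbase`. My instinct was multi-animal mode, but assembling and tracking piled-up mice loses points exactly when the sniffing happens, and I can't count on more annotation to bring them back. With identity in the names, every point gets predicted, and the tags tell the network whose it is. The evidence for this is slim, so I'll score held-out contacts in both modes, dividing correct points by all the points I labeled by hand.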